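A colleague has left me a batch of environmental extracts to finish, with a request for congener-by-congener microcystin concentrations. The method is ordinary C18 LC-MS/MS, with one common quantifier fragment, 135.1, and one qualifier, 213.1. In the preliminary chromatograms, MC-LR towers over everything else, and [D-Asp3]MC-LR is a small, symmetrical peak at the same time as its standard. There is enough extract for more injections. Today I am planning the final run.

The huge excess of MC-LR is what matters here. Even a slight accompanying trace of its dmAdda variants, which have lost a backbone methyl from Adda, could be a sizeable part of that little peak. They share its precursor, its generic fragments and nearly its retention time, so neither symmetry nor a good ion ratio reassures me.

My run will measure 981.5 → 539.3 for the amount and 375.2 for identity. Beside those I'll put 553.3, 361.2 and 585.3, which together reveal the dmAdda forms. Because [Dha7]MC-LR makes 539.3 too, I'll verify that the target clears the MC-LR position, where Dha7 should run.

I expect less signal, so I'll redetermine the quantitation limits and lengthen dwells if necessary. Then I'll read the actual extracts against separate standard curves for 539.3, 375.2 and 135.1. If the first two match and the last is higher, the old method was probably counting extra isomers. Evidence on how often that happens is thin, so this comparison is worth making. Anything seen only on 135.1 gets reported as an isomer sum.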